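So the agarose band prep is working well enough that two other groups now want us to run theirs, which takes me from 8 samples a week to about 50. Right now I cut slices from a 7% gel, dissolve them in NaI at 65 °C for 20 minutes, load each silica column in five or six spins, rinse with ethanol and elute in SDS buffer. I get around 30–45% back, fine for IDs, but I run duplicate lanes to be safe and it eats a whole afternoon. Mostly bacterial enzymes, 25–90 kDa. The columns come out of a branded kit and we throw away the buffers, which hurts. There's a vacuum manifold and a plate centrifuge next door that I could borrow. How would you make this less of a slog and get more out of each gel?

I'd add a reductant before melting, borrow the manifold and buy columns without the kit. The missing protein is probably still on the silica, possibly crosslinked by oxidation in hot iodide, and reductant in the eluent alone won't fix that.

1. Trim slices tightly. Less agarose means less NaI and fewer loads. Per volume of gel, add 10 volumes of 7.5 M NaI and 4 of 3.75 M NaCl, which helps binding, then fresh β-mercaptoethanol or DTT to about 1%.
2. Heat them in batches of 24, only until dissolved, and load under gentle vacuum, topping up continuously. Keep the solutions warm so they don't clog.
3. Rinse with absolute ethanol, since 70% washes protein off, and spin briefly, without drying the membrane hard.
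4. Elute twice with 30–50 µl of 0.1% SDS in 20 mM Tris at pH 8, soaking for five minutes each time. If protein remains, try 2% SDS in 50 mM Tris at pH 8.5, heated to 70–80 °C.
5. The gain may vary, so compare old and new methods on one small and one large enzyme, running input and desalted flow-through alongside. If recovery approaches double, drop the duplicate lanes.

Once that works, a 96-well silica plate in the plate centrifuge would handle the week in one run. Freeze slices as they arrive, check the rotor's clearance for stacked plates, and include a blank well for carryover.

If the IDs are by MS, also ask the facility to try digesting a few slices directly, which could eliminate extraction altogether. And if the other groups don't need agarose separation, 25–90 kDa enzymes resolve well on ordinary 10–12% SDS-PAGE, so they could submit those bands themselves.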